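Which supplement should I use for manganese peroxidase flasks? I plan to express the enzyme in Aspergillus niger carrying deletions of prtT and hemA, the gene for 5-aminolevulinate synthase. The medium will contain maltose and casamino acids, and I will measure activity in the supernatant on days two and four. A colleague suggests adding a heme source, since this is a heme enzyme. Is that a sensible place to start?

Yes, supply heme. The advice would be different for a ΔprtT host that makes its own. In such a strain, heme-free soy protein or skim milk raises manganese peroxidase activity at least as much as hemoglobin does, so a response to hemoglobin is no proof of a heme shortage. Labs differ on that result, and anyone with that kind of host should compare soy with hemoglobin and fresh hemin before settling on it.

Your strain, however, also lacks hemA, which encodes the first enzyme of heme synthesis. It needs an outside supply just to grow, and the peroxidase adds to that demand. Whatever added protein does for a culture, it cannot replace a missing cofactor.

Use the supplement on which your mutant is maintained, whether that is hemin or 5-aminolevulinate, which bypasses the blocked step. Prepare it fresh and do not autoclave it. Hemin can mimic peroxidase in the assay, so subtract readings from the untransformed mutant grown in the same medium. Try a few doses and keep the one that gives the highest corrected activity.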